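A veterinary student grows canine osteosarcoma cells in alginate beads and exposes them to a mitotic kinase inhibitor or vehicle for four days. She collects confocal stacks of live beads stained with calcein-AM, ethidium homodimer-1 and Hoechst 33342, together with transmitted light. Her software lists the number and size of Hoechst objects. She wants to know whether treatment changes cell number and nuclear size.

**1. Why might the software's list mislead her?**

Drugs that disturb mitosis can leave cells with fragmented or undetectable nuclei. Fragments get counted as extra cells, while cells without signal vanish from the list. Ethidium need not flag them, because their membranes may remain intact.

**2. What should she count instead?**

She should outline calcein bodies without nuclear seeds or roundness filters, add ethidium-positive cells, and flag bodies seen only in transmitted light. Inseparable clusters are reported separately as colonies. She then segments DNA independently, assigns each piece to its body, and scores every cell's nucleus as intact, fragmented or undetectable.

**3. What should she report and verify?**

Each bead needs a cell total, a fragmented fraction, and f = cells without detectable nuclei / all cells. Nuclear size belongs beside f, since it describes only the remaining 1 − f. Her inhibitor may not cause signal loss, so she should check full stacks with blinded manual counts, expecting f near zero in vehicle. Any claim of DNA loss needs another DNA dye after fixation.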